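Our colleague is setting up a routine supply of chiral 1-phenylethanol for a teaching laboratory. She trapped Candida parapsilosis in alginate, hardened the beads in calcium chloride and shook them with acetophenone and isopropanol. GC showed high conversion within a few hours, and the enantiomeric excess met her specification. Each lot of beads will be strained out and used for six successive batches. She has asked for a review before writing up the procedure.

Calcium is the right choice, and she should go ahead. The gelling ion deserves a second look when this yeast leaves a sluggish ketone partly converted and the beads are needed only once. In that situation, fresh zinc alginate can deliver substantially more product.

Her beads, however, must last six batches, and her substrate already reacts readily. Zinc would offer little at the start and would lose activity faster with continued recycling, leaving her with a weaker catalyst for the last batches.

She can write up the usual preparation, dripping the slurry into chilled 2% w/v calcium chloride, curing for 12 hours and washing three times with 50 mM Tris at pH 7.5. The procedure should call for a conversion check in every cycle, because calcium beads also tire and may lose more than half their activity by the sixth use. That is only a rough guide, so her own GC readings should decide when a lot is replaced.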